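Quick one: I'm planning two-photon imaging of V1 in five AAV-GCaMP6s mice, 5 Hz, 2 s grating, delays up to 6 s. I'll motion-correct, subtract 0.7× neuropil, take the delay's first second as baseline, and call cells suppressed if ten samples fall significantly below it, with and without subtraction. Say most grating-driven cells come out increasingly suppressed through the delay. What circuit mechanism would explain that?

Before getting to circuits, look at what is in that baseline. The first second of the delay comes straight after the grating, when driven cells are still near their peak fluorescence. GCaMP6s decays over roughly one to two seconds, and longer after strong firing. A cell that returns immediately to its spontaneous rate will therefore keep dimming for several seconds, falling progressively further below your reference.

Ten samples at 5 Hz cover only two seconds, so that tail can easily meet your criterion in a six-second delay. It will do so most reliably in the most strongly driven cells, which is just the pattern you describe. Agreement with and without neuropil subtraction doesn't help, because the decay is in the cell's own signal. Motion correction won't remove it either.

Use a prestimulus baseline instead, with enough time between trials for the previous response to fade. Then compare delay activity with the expected indicator decay, or deconvolve the traces. Cells that merely settle back to the prestimulus level give no evidence of suppression. A sustained dip below it would be worth pursuing, ideally with spike recordings, since calcium imaging is poor at detecting reductions from low firing rates.

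As analysed, the result needs no circuit mechanism. The apparent growing suppression is what GCaMP6s decay produces when measured against a baseline inflated by the visual response.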